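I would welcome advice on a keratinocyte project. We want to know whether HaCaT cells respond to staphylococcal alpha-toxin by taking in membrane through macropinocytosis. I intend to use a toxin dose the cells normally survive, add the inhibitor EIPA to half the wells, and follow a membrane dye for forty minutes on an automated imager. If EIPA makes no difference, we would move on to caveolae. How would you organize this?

Start by finding out whether EIPA and alpha-toxin together make more cells leaky than either does separately. Lay out solvent, EIPA, toxin and EIPA-plus-toxin wells, and count the share of cells that take up propidium iodide during your forty minutes. Alpha-toxin's own pores are narrow, so this mainly reports more serious membrane failure.

Surviving the toxin alone doesn't guarantee surviving the pair. The known example is in glia, where chlorpromazine blocks uptake at low pneumolysin doses but adds injury and stops blocking at higher ones. Your pairing needs its own check.

Also show that EIPA suppresses uptake of 70 kDa dextran, a standard macropinocytosis cargo. Scale your dye curves to their first readings, then reference toxin to solvent and the pair to EIPA alone. That arithmetic won't rescue wells with added injury.

Should the pair cause extra leakage, set that uptake result aside and redo both measurements down a toxin dilution series. With leakage unchanged and uptake reduced, pursue macropinocytosis at that dose. With both unchanged, try less toxin or an unrelated macropinocytosis inhibitor before turning to caveolae.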